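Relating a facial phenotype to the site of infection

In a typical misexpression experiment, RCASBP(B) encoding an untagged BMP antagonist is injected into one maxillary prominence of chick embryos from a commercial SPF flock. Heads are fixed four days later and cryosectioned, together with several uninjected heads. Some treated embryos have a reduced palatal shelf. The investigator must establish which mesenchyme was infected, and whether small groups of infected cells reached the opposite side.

The appropriate marker is the vector's envelope glycoprotein, gp85. The traditional markers, Gag p19 and p27, are also products of endogenous proviruses, which SPF certification does not exclude. Such expression is frequent, differs from egg to egg, and can imitate small foci of infection. Consequently, unstained control heads cannot authenticate a Gag-positive focus in a treated one. Because the endogenous loci are of subgroup E, a reagent specific for B avoids the ambiguity.

First titrate chicken anti-subgroup B serum on known infected and uninjected tissue, as its performance cannot be assumed. Uninjected tissue that contains Gag is the strictest control and should show no envelope signal. Then incubate paraformaldehyde-fixed sections overnight at 4°C and visualize with fluorescent anti-chicken IgY, omitting the primary from one slide to reveal embryonic IgY. Where no suitable serum exists, substitute in situ hybridization to the B-specific regions of gp85.

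Draw the infected territory on both sides from envelope signal alone, and confirm expression of the antagonist on adjacent sections. This strategy does not work for subgroup E vectors.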